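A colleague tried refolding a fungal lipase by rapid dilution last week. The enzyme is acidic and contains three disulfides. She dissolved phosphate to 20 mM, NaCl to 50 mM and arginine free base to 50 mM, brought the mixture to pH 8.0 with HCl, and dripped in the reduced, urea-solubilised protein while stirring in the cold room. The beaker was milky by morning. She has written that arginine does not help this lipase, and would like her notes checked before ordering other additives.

Her conclusion goes beyond what she tested, which was arginine at pH 8. Added to pH 8 phosphate of this strength, the free base gives roughly pH 10–10.5. The rise can itself discourage aggregation, plausibly through greater charge repulsion and faster disulfide exchange, and her HCl cancelled it. This chemistry applies in a beaker just as in a dialysis bag.

Before ordering anything, she should remake the buffer, adjusting the phosphate and salt to 8.0 first and dissolving 8.71 g/L arginine afterwards. One third should stay untitrated, with its cold pH noted, and the others should go to pH 9 and pH 8. She can then drip equal small amounts of protein into each, matching the addition rate and final concentration. The next day she should measure turbidity at 340 nm, soluble protein and lipase activity at a shared assay pH, and scale up whichever returns the most total activity.

Support for the alkaline route is only qualitative, and it may not suit this lipase. Fresh urea and short, cold incubations will limit chemical damage.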